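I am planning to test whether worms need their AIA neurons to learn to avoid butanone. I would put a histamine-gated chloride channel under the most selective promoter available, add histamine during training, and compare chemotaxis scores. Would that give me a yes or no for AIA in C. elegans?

It could give you a false no. AIA-restricted HisCl1 lines can learn normally on histamine, whereas the broader gcy-28d line loses nearly all learning and regains it when the channel is knocked down in AIA.

Include gcy-28d::HisCl1, then build a version expressing sense and antisense HisCl1 RNA from the long ins-1 promoter. Check for spread by targeting coexpressed GFP likewise. Train both strains with histamine, alongside no-odor and no-histamine controls, then wash and test without the drug. If the knockdown brings learning back, answer yes to a role for AIA.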